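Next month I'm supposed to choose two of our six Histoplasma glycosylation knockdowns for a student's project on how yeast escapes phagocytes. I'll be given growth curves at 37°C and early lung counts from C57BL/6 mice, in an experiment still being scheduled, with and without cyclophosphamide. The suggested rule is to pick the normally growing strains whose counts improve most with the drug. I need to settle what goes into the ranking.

That rule could hand the student my two most heat-sensitive strains. Mice sit near 36.5°C by day and approach 38°C at night, and cyclophosphamide cools them by about a degree. The pmt2 mutant would score beautifully, with normal growth at 37°C and full rescue. Yet it barely grows on agar at 38°C, and removing most alveolar macrophages or most circulating neutrophils doesn't rescue it. Cooling is the likely explanation, although the drug's broader immunosuppression could also account for it. Only some related knockdowns share the heat sensitivity, so I have to check all six.

The addition that matters most is growth at 38°C, before anyone infects mice. I'll compare the parent, each knockdown and its restored-expression control at 36, 37 and 38°C, using a calibrated probe to keep the medium within 0.2°C of target. I want dilution spots alongside broth curves because liquid culture can soften the defect.

Since heat slows the parent too, I'll divide each strain's growth rate by the parent's at the same temperature, over at least three independent runs. A ratio that falls with heat, and recovers when expression is restored, flags that strain.

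I'll also ask for core temperatures in drug and vehicle groups, day and night, from before infection until harvest. Those tell me which culture temperatures are relevant.

Then I can score the lungs. Each treatment's deficit is mean log10 parent count minus mean log10 knockdown count, and my rescue score is the vehicle deficit minus the drug deficit.

Only strains whose relative growth and viability stay level across the measured body temperatures will enter the ranking. The student can follow them up by targeted depletion, confirming that the cells are removed and temperature is unchanged. I'll set aside those that selectively fail at 38°C as probably limited by heat, and choose up to two clearly rescued strains from the rest.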